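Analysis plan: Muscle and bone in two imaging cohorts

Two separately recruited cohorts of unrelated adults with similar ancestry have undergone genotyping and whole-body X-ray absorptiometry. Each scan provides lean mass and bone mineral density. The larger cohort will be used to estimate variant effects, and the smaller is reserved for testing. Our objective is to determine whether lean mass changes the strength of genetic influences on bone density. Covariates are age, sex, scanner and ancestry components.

**Rationale.** Lean mass (L) is heritable, and density (D) might modify its genetic effects. Measured L would then contain a genotype-by-D term, letting its product with an interaction score predict D spuriously. Neither a second cohort nor robust standard errors would eliminate this bias. The product will therefore use L's additive score, which omits that term.

**Estimation.** With traits standardized, the larger cohort will supply covariate-adjusted fits of D ~ aG + L + b(G×L) and L ~ dG for every variant. In the smaller, we will standardize S_add = ΣaG, S_int = ΣbG and S_L = ΣdG, proceeding only if S_L predicts L adequately.

**Primary test.** We will assess the product in D ~ S_add + L + S_int + S_int×S_L + covariates. The entire procedure will also run with the traits reversed, each direction at α = 0.025.

**Interpretation.** One significant direction will indicate asymmetry, without establishing causality, if its counterpart was adequately powered. Because the substitution sacrifices power and has chiefly simulation support, we will first assess it using null and one-way interactions simulated on our genotypes.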